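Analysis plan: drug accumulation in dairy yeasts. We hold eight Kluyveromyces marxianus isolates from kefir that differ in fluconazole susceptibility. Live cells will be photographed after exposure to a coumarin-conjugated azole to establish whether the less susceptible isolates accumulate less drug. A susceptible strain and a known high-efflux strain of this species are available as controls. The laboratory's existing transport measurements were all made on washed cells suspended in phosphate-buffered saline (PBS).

The loading medium will be settled first, because it can decide whether there is any signal. In Candida albicans, the buffer conditions that suit rhodamine 6G can leave cells unlabeled by a coumarin azole, even with glucose, whereas rich medium reveals the difference between susceptible and high-efflux cells. Reusing our buffer procedure could therefore make every isolate appear to exclude drug. The evidence is narrow and the need for growth is inferred, so we will check it in our species.

1. Both controls will receive 1 µM probe for two hours in PBS, PBS with 2% glucose, and YPAD. We expect to adopt YPAD, provided it labels the susceptible control and leaves the high-efflux control dimmer.

2. For YPAD loading, overnight cultures will be diluted 1:50 and shaken at 30 °C for two hours. Probe will go directly into the growing culture, with PBS reserved for final washing and mounting.

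3. Starting from 1 µM, we will select the lowest concentration that plainly stains the susceptible control, since high doses can saturate the signal.

4. Exposure will be fixed from a time course, including a less potent enantiomer if obtainable. The conjugate remains a drug and can accelerate its own uptake, probably through membrane injury. Comparisons will precede any divergence between the curves, and localization beyond two hours will use the weaker form.

5. Each image will yield mean cell intensity minus mean background, at fixed microscope settings. Values will be averaged across independent experiments and compared only within K. marxianus.

6. Any run with an unlabeled susceptible control will be treated as uninterpretable and repeated.

7. Low accumulation will be attributed to efflux only with support from a separate assay, in which PBS-starved cells are loaded with rhodamine and followed after glucose addition. Minimum inhibitory concentrations will be measured independently, because fluorescence cannot substitute for them.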